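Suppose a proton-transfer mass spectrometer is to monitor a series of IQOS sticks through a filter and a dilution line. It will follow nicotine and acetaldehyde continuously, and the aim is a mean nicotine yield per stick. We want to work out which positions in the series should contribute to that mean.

Let d(n) be nicotine's peak time minus acetaldehyde's for stick n. On FTIR, d starts near zero and grows for IQOS, but does not grow for reference cigarettes. Dropping early sticks therefore drops the smallest delays. Averaging the first three or four retains them, although smaller delay need not imply smaller yield error.

This instrument could behave differently, so measure d and tail-inclusive yield across ten sticks from a clean line and new filter, then reset both and test recovery. Given constant values, average everything. Given drift, try four-stick runs, resetting between them, and check against direct pad collection.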